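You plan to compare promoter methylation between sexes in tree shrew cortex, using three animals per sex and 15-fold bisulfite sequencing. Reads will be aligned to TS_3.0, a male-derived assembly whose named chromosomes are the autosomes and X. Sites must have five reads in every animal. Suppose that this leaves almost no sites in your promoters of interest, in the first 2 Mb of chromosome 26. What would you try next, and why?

The filter assumes that every animal owns the sequence, on the strength of a label. Yet the reference donor had a chromosome that the labels omit, and unlisted material can be built into listed chromosomes. If these promoters are really Y, females will fail the filter, and deeper sequencing will waste money.

Assemblies lacking a Y can contain megabases of it, even in autosomes, and the first 3.1 Mb of this chromosome is known to have male-only coverage. I would return to the unfiltered alignments, keep the zeros, normalise each animal to its autosomal depth, and plot the sexes along every chromosome. Windows with female depth under about 30% of male depth are Y candidates, though higher values don't exclude Y. I would confirm them by male-specific PCR and withdraw their promoters from the comparison between sexes.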